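Low-input proteomics protocols commonly add dodecyl maltoside (DDM) to limit adsorption, so you might expect a small dose to help with laser-microdissected, formalin-fixed, paraffin-embedded (FFPE) tissue. But when this tissue is processed in droplets hanging from a Teflon-based proteoCHIP EVO 96 and loaded onto Evotips, protein and peptide identifications are highest with no DDM. They fall as DDM rises to 0.2%, and even 0.02% lowers the total.

The penalty holds for 20,000 µm² breast cancer regions cut 5 or 10 µm thick, in both triethylammonium bicarbonate (TEAB) and ammonium bicarbonate, and whether DDM is added before or after decrosslinking.

The cause isn't established. DDM may destabilise the droplet by lowering its surface tension, or it may instead interfere with C18 clean-up or LC-MS.

Start with this recipe for these and similar hanging-droplet preparations.

1. Use 25 mM TEAB and leave out DDM. Both buffers perform best at about 25 mM across 0–100 mM, and at that concentration TEAB gives roughly a tenth more protein groups and a quarter more peptides than ammonium bicarbonate.
2. Cover each sample with buffer. A 13 µL droplet works. If you collect tissue directly into it, start with 15 µL and finish within about 40 minutes.
3. Invert the chip over a 96-well plate prechilled to −20 °C, decrosslink on a 90 °C block with its lid off for 40 minutes, and cool for five minutes.
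4. Add 2.5 µL of trypsin/Lys-C at 5–10 ng/µL, also without DDM, and digest in the hanging droplet at 37 °C for one hour.
5. Add 1 µL of 10% formic acid and spin into conditioned Evotips.

With 0.02% DDM, membrane and extracellular proteins make up a slightly larger share of identifications, though a larger share of a smaller total need not mean more of them. The DDM-free recipe works down to nucleus-sized regions, but don't assume that the penalty extends to other tissues or to much smaller inputs, where adsorption could matter more. Nor is it a reason to drop DDM from working protocols that use tubes, ordinary plates, upright chips, droplets of 2 µL or less, or other clean-up methods.

Results on omitting DDM differ between labs, so check it on your own material. In one batch, process at least five matched regions per condition in 25 mM TEAB with and without 0.02% DDM, search the conditions separately, and compare protein groups, peptides and counts of the proteins you care about. Leave DDM out of your hanging droplets unless it improves the identifications you need by more than the spread between replicates.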